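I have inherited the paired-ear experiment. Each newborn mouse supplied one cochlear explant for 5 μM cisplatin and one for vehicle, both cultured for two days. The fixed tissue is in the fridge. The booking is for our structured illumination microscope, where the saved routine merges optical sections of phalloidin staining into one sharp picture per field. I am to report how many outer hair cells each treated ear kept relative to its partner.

Pairing takes care of differences between pups, but it cannot cancel an error that falls mainly on the treated ear. Cisplatin sometimes leaves a bundle standing after the body has gone, so those pictures would flatter that side. The scale is perhaps 7% of cells, against about 2% for gentamicin, where I could have settled for bundles. Those estimates rest on little evidence, so I will record my own fraction of bodiless bundles.

I need myosin VIIa as a second label, and sections extending to the bottom of the cells. Above all, I must keep the unmerged sections. Flattening could lay a stranded bundle over the body next door and make the two look like one healthy cell.

In equal lengths at matching positions in both ears, I will follow each bundle downward and call it intact only if it joins a labeled body. Bodies lacking bundles get their own column, since they may be alive. For each pup and region, I will report 100 × treated intact count / partner intact count.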